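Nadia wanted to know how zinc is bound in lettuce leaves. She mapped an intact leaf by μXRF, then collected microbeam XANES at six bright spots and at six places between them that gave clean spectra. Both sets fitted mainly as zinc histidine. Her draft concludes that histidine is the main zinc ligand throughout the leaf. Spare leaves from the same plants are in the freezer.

The draft needs a bulk spectrum before it can make that claim. A microbeam gives clean spectra only where there is enough zinc, so Nadia's in-between points may be moderately enriched too. Their agreement with the bright spots does not describe the dilute tissue, which could hold most of the zinc on another ligand. She should measure bulk XANES on the spare leaves, keeping them frozen, and compare it with the hotspots using the same standards and energy calibration. Until then, she should report her twelve locations with their relative loading and call whole-leaf speciation undetermined.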